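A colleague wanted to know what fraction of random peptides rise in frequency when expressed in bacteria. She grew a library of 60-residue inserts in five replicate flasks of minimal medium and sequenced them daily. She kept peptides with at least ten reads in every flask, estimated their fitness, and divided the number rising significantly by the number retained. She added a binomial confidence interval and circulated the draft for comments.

The calculation assumes that every retained peptide is an independent draw, and the draft does not check this. A clone that mutates during propagation can leave many descendants differing by a residue or two. If they were in the inoculum, they can clear ten reads in all five flasks. A big rising family would push the fraction up, a big declining one would pull it down, and either would exaggerate its precision.

She should count mismatches between all pairs, flanks included, using edit distance where lengths differ. Unrelated inserts should differ at about 56 of 60 positions, so relatives will stand out. Next she should run single-linkage clustering over a range of cutoffs, pick one where the groups stop changing, and tabulate family sizes and hits.

Each family should be judged by its member with the smallest standard error, since choosing the fittest favors lucky measurements. The fraction and interval then come from significantly rising representatives out of all families, with both sequence and family totals reported. If all clusters are singletons, her calculation stands. Either way, it covers only detectable lineages.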